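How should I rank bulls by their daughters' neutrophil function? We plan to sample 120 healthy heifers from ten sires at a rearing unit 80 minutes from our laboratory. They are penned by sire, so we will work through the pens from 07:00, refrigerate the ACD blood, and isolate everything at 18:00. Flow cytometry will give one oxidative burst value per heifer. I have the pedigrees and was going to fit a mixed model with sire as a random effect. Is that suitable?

The model is a reasonable start, but change the collection first or it may rank bulls by bleeding order. Your first pen waits eleven hours and later pens much less. Chilled bovine neutrophils enter apoptosis in ACD just as in EDTA. Expect reduced burst from about six hours, and a third or more of the cells to be apoptotic by twelve. Because delay follows sire, the model could mistake that damage for inheritance.

1. Start isolation within three hours of each batch's first bleed. Your bleeding window is 180 minutes minus travel, packing, handover and a margin. Allowing 80, 10, 10 and 20 minutes leaves 60.

2. Size batches to fit that hour and your bench capacity, perhaps ten heifers per morning. Book a driver or isolate at the unit, and keep the time since feeding constant.

3. Spread each sire's daughters across days and bleeding positions, and record every delay. Mix families across pens too if you can, so that pen effects are separable.

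4. Stain each preparation with a granulocyte marker, annexin V and propidium iodide. Remove only debris by scatter, because tight gates hide dying cells. Calculate viability as double-negative neutrophils divided by all neutrophils. Dye exclusion alone misses early apoptosis.

5. Fix and report the glucose in the medium. Added glucose raises burst and might conceal weak responses, so consider running both 0 and 7.2 mM.

6. Rehearse with paired tubes processed immediately and at the longest planned delay. Count the preparations reaching 80% viability, since a good mean can hide failures. Three hours is a working limit from sparse evidence, so this check matters.

7. Plot burst against delay, then fit your sire model with sampling day included and report the uncertainty of the rankings.

Adding delay as a covariate to your original design would be a poor substitute, because delay and family would be almost inseparable.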